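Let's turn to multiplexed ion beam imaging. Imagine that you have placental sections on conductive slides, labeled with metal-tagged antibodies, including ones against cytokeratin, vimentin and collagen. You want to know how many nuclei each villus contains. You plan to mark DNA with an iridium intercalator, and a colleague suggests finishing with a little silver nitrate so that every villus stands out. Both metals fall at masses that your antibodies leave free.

These images arise when a beam knocks ions off the specimen and a spectrometer sorts them by mass. The instrument reports where iridium is, whether or not it is bound to DNA. Now, silver nitrate added after the intercalator can create flakes containing both metals, and 10 µM is enough. This happens at the bench, so having free masses offers no protection. You get false nuclei, along with a correlation between silver and iridium that owes nothing to biology. Switch off the silver display, and those false nuclei are still there.

So keep silver off these slides, and let your antibodies draw the villi. Take each structural channel that stains well, subtract its 0.5th percentile, and divide by the gap between its 0.5th and 99.5th percentiles. Limit the values to between zero and one, average the channels, and segment alongside iridium.

How severe the flaking will be is not established. If you must have silver, try spare sections with each stain alone and both together, rinsing with water before silver. Proceed only if there are no flakes and the nuclear pattern is unchanged.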